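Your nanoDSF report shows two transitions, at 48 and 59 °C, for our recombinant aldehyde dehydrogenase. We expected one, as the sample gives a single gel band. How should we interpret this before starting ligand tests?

Two transitions are compatible with a pure protein, because a gel band only shows that the chains are the same size. My first suspicion is a mixture of cofactor-free enzyme melting at 48 °C and enzyme stabilised by carried-over NAD(H) or NADP(H) at 59 °C, although the melt alone cannot establish that.

The other strong possibility is stepwise unfolding. Aldehyde dehydrogenases are multidomain dimers or tetramers, so domains can melt separately, or the assembly can dissociate first. Less likely is a damaged subpopulation, particularly one with an oxidised catalytic cysteine. The upper transition could also reflect aggregation, so compare it with the scattering trace, if recorded, and inspect the 330 and 350 nm signals separately.

One further run should separate these. Use duplicates at 0.5 mg/mL and 1 °C per minute, comparing untreated protein with 0.1, 0.5 and 2 mM NAD+ (or NADP+, if preferred), and with 1 mM fresh TCEP. Include untreated protein at 0.2 and 2 mg/mL. Avoid NADH here, as it absorbs the tryptophan emission, and watch for signal loss at the highest NAD+ concentration.

If cofactor makes the lower transition shrink while the upper grows, partial occupancy is likely. An A260/A280 well above 0.6 would support that, and you can either dialyse extensively against charcoal or work with saturating cofactor. If both transitions persist in similar proportions, they are probably intrinsic and need no fixing. A first transition that rises with protein concentration suggests dissociation, so check by SEC and keep concentration constant. If TCEP helps, include it throughout, or make a fresh prep under reducing conditions.

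Provided the enzyme is active and gives one SEC peak, go ahead with ligand tests even if both transitions remain. Use one batch and matched DMSO, test with and without cofactor, and report the two temperatures separately, following up reproducible shifts of about 2 °C with a dose response. Remember that aldehydes plus NAD+ will turn over, so those samples will also contain products.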